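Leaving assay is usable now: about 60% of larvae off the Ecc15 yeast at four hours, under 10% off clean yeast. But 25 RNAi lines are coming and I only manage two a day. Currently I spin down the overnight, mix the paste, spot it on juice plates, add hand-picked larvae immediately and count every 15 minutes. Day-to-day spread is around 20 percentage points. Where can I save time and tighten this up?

Drop the 15-minute counts and photograph the plates once at four hours. Starting plates five minutes apart should let you run six to eight lines a day, with three Ecc15 plates and one clean plate each. Rinse larvae out through a sieve to save picking, and count the starting number from a photograph.

For the spread, I'd suspect bacterial dose and larval age first. Grow cultures for a fixed time, resuspend to a fixed OD, and make one weighed batch of paste daily. Use four-hour egg collections at similar density, and keep temperature and plate age constant.

Keep the juice plates, but rest each patch on them for 30 minutes while you collect larvae. Overnight Ecc15 seems to need nutrients from the plate to become repellent, so check once whether this lets you score earlier.

Compare each line with a same-day driver control, and repeat on a second day. Save time courses for the hits, and check that those crawl normally, since sluggish larvae will look indifferent to Ecc15.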